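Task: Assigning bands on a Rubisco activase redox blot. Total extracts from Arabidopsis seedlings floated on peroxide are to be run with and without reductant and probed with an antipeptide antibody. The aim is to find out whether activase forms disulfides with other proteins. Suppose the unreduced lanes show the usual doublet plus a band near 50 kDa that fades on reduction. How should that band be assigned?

Suspect background first. Omitting reductant strengthens a signal at the Rubisco large subunit (RbcL) on these blots, probably because antibody binds this abundant protein nonspecifically. Loss on reduction therefore does not establish a complex.

Overlay the antibody image on a total-protein stain, and provisionally label a band coinciding with RbcL as background. To decide, run unreduced activase knockout extract with equal RbcL loading. An undiminished band is off-target, and a weakened one may be a mixture. Assign it to disulfide-linked activase only if it vanishes and is independently shown to contain activase.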